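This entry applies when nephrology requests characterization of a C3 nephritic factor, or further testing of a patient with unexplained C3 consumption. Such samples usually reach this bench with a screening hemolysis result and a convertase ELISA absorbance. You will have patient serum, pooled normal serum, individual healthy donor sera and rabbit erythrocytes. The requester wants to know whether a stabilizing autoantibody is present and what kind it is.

Never assign a subtype because an ELISA stays positive with properdin. Inhibited antibodies commonly do so. Steps 2 and 5 matter most.

1. Combine equal volumes of patient and normal serum to replace consumed C3.
2. Prepare tubes with and without Salp20 at 6.25 µg/mL of undiluted serum, even after a negative screen. Blocking properdin exposes activity that whole serum hides.
3. Assemble convertases on the erythrocytes over a time course under C5 blockade, then develop lysis separately. This separates convertase activity from the terminal pathway.
4. Average lysis at about 30 and 40 minutes without Salp20, and 50 and 60 with it, because controls reach background at different times. Divide by the matching pool from that run.
5. Set each cutoff at the donors' mean ratio plus three standard deviations, checking for outliers because healthy people can carry inhibited activity. Call activity only without Salp20 dependent, activity in both tubes independent, and activity only with Salp20 inhibited.
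6. Test purified immunoglobulin in normal and properdin-depleted serum to show that antibody is responsible. Compare strengths, since inhibited preparations may act weakly in normal serum.
7. Add 0, 0.5, 1, 2 and 4 µg/mL properdin during ELISA convertase assembly, preferably with higher doses to bracket half-maximal inhibition (IC50). One dose is insufficient because independent binding also falls.
8. Subtract each sample's C3b-only signal to isolate convertase binding, normalize to zero properdin, and fit a three-parameter logistic curve. Assuming that the remaining fraction is 1/(1 + concentration/IC50), expect inhibited antibodies to lose about half at 2 µg/mL and independent ones a fifth or less.
9. Compare IC50 values and confidence intervals with our functionally typed references, because those expectations rest on little evidence. Settle intermediate results by function.
10. Report the functional subtype, noting that the clinical relevance of inhibited activity is unknown. If only single-dose binding is available, give the values and write "subtype undetermined."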